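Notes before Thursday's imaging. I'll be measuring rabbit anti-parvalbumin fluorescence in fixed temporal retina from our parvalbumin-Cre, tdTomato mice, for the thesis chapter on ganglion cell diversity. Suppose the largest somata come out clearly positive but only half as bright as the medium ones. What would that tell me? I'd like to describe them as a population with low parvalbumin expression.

It would tell me that they label weakly under my conditions. Large cells in this kind of retina can be faint with a rabbit stain and bright with a chicken stain, with no disagreement over which cells are positive. My chapter's conclusion could depend on which setup I happened to choose, and I don't know which is more faithful.

Could tdTomato decide it? No, its brightness marks recombination and doesn't measure parvalbumin.

So I need another, independent antibody on the same cells, in mice without the reporter. I'll co-stain two pieces with widely separated fluorophores, assigned in opposite ways, and keep the images unsaturated. After outlining cells with an unrelated marker and removing background, I'll work out large divided by medium for each stain.

If both give about a half in both pieces, low expression is a supported reading. If the disagreement tracks the dye, I'll inspect detection. If it tracks the antibody, I'll run titrations and single stains. For now, my draft will say "lower labeling intensity with rabbit anti-parvalbumin" and give the detection details.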